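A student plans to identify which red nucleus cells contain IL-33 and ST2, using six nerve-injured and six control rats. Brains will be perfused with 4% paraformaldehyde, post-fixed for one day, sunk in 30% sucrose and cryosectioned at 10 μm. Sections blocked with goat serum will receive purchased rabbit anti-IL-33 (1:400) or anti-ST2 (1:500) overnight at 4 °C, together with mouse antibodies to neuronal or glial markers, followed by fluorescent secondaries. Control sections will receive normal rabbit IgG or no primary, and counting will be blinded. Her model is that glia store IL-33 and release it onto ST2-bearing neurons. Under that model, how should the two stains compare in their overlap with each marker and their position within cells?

IL-33 should appear mainly in the nuclei of glial marker-positive cells, with little in neurons. ST2 should appear mainly in neuronal marker-positive cells, at the surface and in the cytoplasm of cell bodies and processes, with little overlap with glia if neurons are the main target.

IL-33 is stored bound to chromatin, and in the brain its usual sources are oligodendrocytes and astrocytes. It could therefore coincide directly with a nuclear marker such as Olig2, whereas with GFAP it would appear as a stained nucleus surrounded by labelled processes. Released IL-33 is dilute and unlikely to be visible. ST2 is a transmembrane receptor made and trafficked through cytoplasmic membranes, so it should surround a NeuN-positive nucleus. Overlap should accordingly be scored cell by cell. Injury might change intensities or counts, but the model predicts the same division between cell types.

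Could either antibody be binding another protein? The IgG and no-primary sections reveal general background and cannot exclude that. However, to mimic this result, unrelated targets would have to put one stain in glial nuclei and the other around neurons, each in the compartment appropriate to the intended protein. Shared rabbit antibody background would tend to make the stains look alike. Cross-reactivity is a general limit on immunostaining, and nothing here gives it reason to change the prediction of IL-33-positive glial nuclei lying among ST2-positive neurons.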